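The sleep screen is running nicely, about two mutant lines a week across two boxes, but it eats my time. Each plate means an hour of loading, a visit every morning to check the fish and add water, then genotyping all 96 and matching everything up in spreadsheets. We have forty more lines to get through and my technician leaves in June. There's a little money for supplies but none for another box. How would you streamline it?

I'd tackle genotyping and the spreadsheets first, as they probably cost the most hours. Keep every larva in the same well position from recording to PCR, lyse the whole plate by HotSHOT, and transfer with a multichannel pipette. If you can borrow a qPCR machine, use KASP or high-resolution melting to eliminate gels. Otherwise, price outsourcing the plates.

Better still, freeze the plates and analyze behavior by genotype in monthly batches. Don't skip genotyping plates that look normal, because a phenotype in a quarter of the fish is easily hidden. Have one script join the tracking export and genotype calls by plate ID and well, then produce standard plots and exclusions.

Spend the money on an electronic multichannel and ordinary optical qPCR film. Prefill plates and load with a wide-bore pipette, then fill to the rim, dry the rims and seal. Zebrafish tolerate this in 650 µL square wells from 4 to 7 days post-fertilization, and it stops evaporation, so a remote look at the video can replace morning visits. Allow for excluding some wells with bubbles, which disrupt tracking. Before switching, recheck thresholds with the film on and compare sealed and open wild-type siblings for fogging, sleep and survival. Sealing may shift the baseline, so treat compared groups alike. If you keep plates open, multichannel top-ups take only minutes.

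Where homozygotes are fertile, crossing them to heterozygotes gives half mutants, so two lines can share a plate, though you lose wild-type siblings and should confirm hits with an incross.

Forty lines is twenty weeks at your pace, so have your technician validate all the genotyping assays, identify carriers and write up the protocol before June, then watch someone else run it.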